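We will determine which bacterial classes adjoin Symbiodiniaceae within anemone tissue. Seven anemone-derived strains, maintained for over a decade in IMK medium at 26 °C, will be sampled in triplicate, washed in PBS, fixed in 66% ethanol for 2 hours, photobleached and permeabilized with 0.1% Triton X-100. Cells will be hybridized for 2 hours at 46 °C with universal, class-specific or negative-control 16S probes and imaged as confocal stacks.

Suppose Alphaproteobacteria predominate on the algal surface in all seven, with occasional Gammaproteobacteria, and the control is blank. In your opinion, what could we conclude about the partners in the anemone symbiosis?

You could conclude very little about the partners inside the anemone. The result would show that Alphaproteobacteria predominate on the surfaces of these seven strains in long-term culture, but no anemone tissue is being examined.

The difference matters because the algae occupy quite different surroundings in the host. There, each sits inside a gastrodermal cell, closely wrapped in a host-derived symbiosome membrane, and bacterial access is controlled by the animal. In IMK medium, the algal surface is exposed to anything growing in the flask. Isolation and more than a decade of subculture will also have removed bacteria that need the host, favoured those that thrive on algal exudates and allowed newcomers to enter. Some original partners may persist, but these images cannot identify which.

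Agreement across seven strains does not resolve this, because all seven have experienced the same selection. Alphaproteobacteria commonly dominate marine algal cultures, including algae that never live in animals, so the same result would be expected whatever had adjoined these cells in the anemone. The blank negative control supports the staining being real, but says nothing about where the bacteria came from.

To answer the stated question, fix symbiotic anemones or their tentacles and apply the probes to tissue sections. Include a host membrane or cell-boundary stain, retain the negative probe to assess tissue autofluorescence and nonspecific binding, and use confocal stacks to measure the distance from each bacterium to the nearest alga. Sample several animals and treat the animal as the replicate. Sequencing 16S from freshly isolated symbionts would help you choose narrower probes, although homogenization can bring bacteria and algae together artificially, so the sections should decide location.

The culture work remains useful as a description of cultured Symbiodiniaceae and a source of candidates to look for in the host.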